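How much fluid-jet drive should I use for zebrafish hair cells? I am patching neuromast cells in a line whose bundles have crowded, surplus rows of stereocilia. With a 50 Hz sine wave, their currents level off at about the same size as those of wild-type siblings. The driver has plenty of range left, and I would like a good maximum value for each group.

Leave that range unused. Stronger oscillation can tear crowded rows apart before every channel is recruited, and your plateau may still be too low. At an amplitude that keeps the bundle intact, deliver a burst, a small sustained step toward the tallest row, and the same burst again. Enlarge the step carefully until the second response levels off. Divide the second peak-to-peak current by the first. A result above one points to current your sine wave missed. Evidence is limited to one mouse mutant, so check that any gain disappears without the step.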